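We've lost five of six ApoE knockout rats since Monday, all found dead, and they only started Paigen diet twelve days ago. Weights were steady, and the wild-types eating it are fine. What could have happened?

My best bet is the diet. Paigen diet with about 21% fat can kill ApoE knockout rats suddenly within two weeks, apparently through pulmonary edema. Its cholate boosts cholesterol absorption, and without ApoE they clear the remnants poorly, so healthy wild-types don't clear the diet. Call the vet now, switch the survivor to chow, and have it assessed today for close monitoring, or euthanasia if its breathing is labored.

This doesn't happen in every lab, so check with a same-day necropsy, refrigerating rather than freezing the carcasses. These are the possibilities, likeliest first:

1. Acute lipid overload could kill before weight falls. Look first for wet, heavy lungs with fluid and macrophages filling the alveoli. Compare the survivor's lipids, ALT, bilirubin and bile acids with a wild-type's, and request lung, heart, aorta, liver, kidney and pancreas histology, saving frozen tissue for fat stains.

2. A formulation error could have worsened this, though correctly made diet can be lethal. Check the label for fat content and the usual 1.25% cholesterol and 0.5% cholate, hold the lot and save some for analysis.

3. Infection or a cage problem matters if the knockouts were sourced or housed separately. Check water, ventilation and whether deaths clustered by cage, and request pathogen testing.

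Report the deaths to your animal care committee and pause the protocol. For the restart, chow may do if mild aortic root lesions are enough. Otherwise, pilot a few knockouts on cholate-free Western diet (21% fat, 0.2% cholesterol) for at least four weeks, since the fat itself may contribute. Use twice-daily breathing checks and weekly chemistry, allowing longer for lesions. Agree on stopping criteria, including labored breathing and steeply climbing lipids, since weight gave you no warning.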